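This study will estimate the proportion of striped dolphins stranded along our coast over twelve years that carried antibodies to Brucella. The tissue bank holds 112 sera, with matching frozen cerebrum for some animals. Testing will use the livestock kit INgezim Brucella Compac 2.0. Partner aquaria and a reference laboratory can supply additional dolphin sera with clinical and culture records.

The primary analysis will use a final dilution of 1:20 (5 µL serum plus 95 µL diluent) and a 40% inhibition threshold. Inhibition will equal 100 × (1 − sample absorbance / negative control absorbance). Livestock dilutions are unsuitable because concentrated dolphin serum can inhibit without exposure, falsely classifying approximately a quarter of negatives at 1:5 and under a tenth at 1:10. Conversely, 1:40 can miss infections.

Before screening, we will titrate two panels in duplicate across those four dilutions and plot the results. Positives will be culture-confirmed. Negatives will comprise dozens of aquarium dolphins with prior negative serology and neither wild contact nor compatible history. We will retain 1:20 if it produces no false positives and no equally specific dilution detects more cases. Otherwise, the dilution meeting those criteria will replace it. Independent sera, if obtainable, will test the choice.

Seroprevalence, sensitivity and specificity will carry exact 95% intervals. Available cerebrum from reactors will undergo culture and PCR. The dilution will be reported as provisional, since its performance on early infections and degraded sera is uncertain.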